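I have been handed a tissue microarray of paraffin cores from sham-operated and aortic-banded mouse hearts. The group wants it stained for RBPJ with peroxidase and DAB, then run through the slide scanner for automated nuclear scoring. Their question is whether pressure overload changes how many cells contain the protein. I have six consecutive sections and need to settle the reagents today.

The scanner will count whatever turns brown, so I need to know what brown means. With clone T6709, it appears to mean Notch activation. Resting myocardium contains RBPJ but barely stains with that clone, whereas overloaded myocardium stains strongly. I could end up reporting activation as new expression.

I will therefore base the counts on rabbit monoclonal D10A4, which detects total RBPJ. After pH 9 heat retrieval, peroxidase quenching and a 5% BSA block, I will try it at 1:300 overnight at 4°C. The peroxidase secondary gets one hour at room temperature. I want distinct nuclei in the sham cores before setting one threshold for the whole array.

Labs do not all see this difference between clones, so I will check by staining the next section with T6709, using banded cores as positive controls. If T6709 rises while D10A4 holds steady, I will interpret that as consistent with activation of existing protein. It would not tell me the molecular reason for the selectivity.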